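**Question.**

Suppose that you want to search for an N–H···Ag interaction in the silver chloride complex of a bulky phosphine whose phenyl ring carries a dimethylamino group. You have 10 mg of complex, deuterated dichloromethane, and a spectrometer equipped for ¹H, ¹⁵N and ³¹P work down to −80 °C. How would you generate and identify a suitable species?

**Model answer.** Seeking a delicate interaction invites the use of a counterion that stays out of the way. But a readily exchanged metal with an insoluble salt may need a coordinating partner to remain in solution. Without one, precipitation can take it away and leave its donor atom to collect the proton.

Thus triflic acid, attractive because its anion competes little for hydrogen bonds, gives AgCl and a phosphonium salt even when cold. Both halves of the proposed interaction disappear, and a negative result would mean nothing.

Use HCl and accept its coordination, since the product is best assigned as an ammonium/P–AgCl₂⁻ zwitterion and the second chloride probably prevents silver loss. Add one equivalent (0.25 µL of 4 M dioxane solution per µmol) at dry ice temperature. At −70 °C, locate the N–H near 10 ppm and confirm it by ¹H–¹⁵N HSQC. That shift alone cannot distinguish N–H···Ag from N–H···Cl, so claim only protonation from it. To establish that silver is still present, warm to −60 and then −50 °C and look for a broad, proton-decoupled ³¹P doublet of about 485 Hz, keeping at or below −50 °C to avoid decomposition.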